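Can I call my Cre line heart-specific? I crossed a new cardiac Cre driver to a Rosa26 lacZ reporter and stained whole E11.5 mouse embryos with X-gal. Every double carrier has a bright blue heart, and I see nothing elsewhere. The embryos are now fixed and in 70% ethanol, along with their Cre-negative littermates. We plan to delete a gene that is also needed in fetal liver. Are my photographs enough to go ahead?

Best answer: Cut sections before you rule out the liver, however clean the embryos look. Liver staining can be overlooked or credited to the heart at this age, probably because the organ is coloured by blood and sits just below it. Nobody has a reliable miss rate, so check your own line.

Keep xylene out of the processing, and tell your histology core explicitly. It can dissolve the blue product and hand you a false negative. Take the embryos through 80%, 95% and three changes of 100% ethanol, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, for 20 minutes each. Preferably dewax and mount without xylene too.

Cut at 5 µm through both organs in several independent embryos and a Cre-negative littermate. Look for blue in bright field without counterstain, and use haematoxylin and eosin for anatomy. The heart should still be blue, which shows that stain survived.

Accept liver labelling if it is inside cells on at least two sections. Include the erythroblasts in the sinusoids, since your gene could be deleted there even if hepatocytes are spared.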